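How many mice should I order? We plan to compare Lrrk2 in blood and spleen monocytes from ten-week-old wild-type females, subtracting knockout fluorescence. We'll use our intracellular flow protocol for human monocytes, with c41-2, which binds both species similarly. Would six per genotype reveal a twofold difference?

Cross-reactivity is the usual worry, but your antibody has that covered. I'm more concerned that the assay's sensitivity was established on a different target. Conditions sufficient for a strong responder can leave a weak one looking blank. Hydrogenase gels stained under dilute hydrogen miss active enzyme forms, probably because some need more gas.

Cultured mouse macrophages hold about a fifth as much LRRK2 as human ones. Your monocytes may therefore overlap the knockouts, probably through scarcity, and hide any tissue difference. Extra replicates or another clone may not rescue that.

Order BAC transgenics overexpressing unmutated mouse Lrrk2 from its own promoter (JAX 012466), whose macrophages reach roughly human levels. Pilot on spleen with knockouts and a few nontransgenic littermates. Then size the cohort from the variation in transgenic-minus-knockout medians, include knockouts in every run, and report the results as overexpression.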